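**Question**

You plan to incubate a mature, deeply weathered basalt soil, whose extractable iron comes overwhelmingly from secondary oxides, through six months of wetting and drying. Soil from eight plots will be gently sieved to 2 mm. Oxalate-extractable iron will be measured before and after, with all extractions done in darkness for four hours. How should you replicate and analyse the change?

**Model answer**

Light can alter oxalate's attack on iron oxides, but every extraction here is done in the dark.

The design does rely on subtracting a starting value, which misleads if the reference has a temporary signal from another source. Freshly crushed basalt can yield more than weathered basalt, probably because broken primary surfaces dissolve in the reagent until leaching removes them. That requires primary material to supply a substantial share of the extract. In this soil secondary oxides dominate, so the initial value represents the very pool under study.

Ordinary subtraction is therefore appropriate. Split each plot's soil into initial and incubated portions, extract them identically, and correct for reagent blanks and dry mass. Average any duplicate extractions, since the plot is the replicate. Analyse the eight paired differences, reporting the mean change in oxalate-extractable iron with its confidence interval.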